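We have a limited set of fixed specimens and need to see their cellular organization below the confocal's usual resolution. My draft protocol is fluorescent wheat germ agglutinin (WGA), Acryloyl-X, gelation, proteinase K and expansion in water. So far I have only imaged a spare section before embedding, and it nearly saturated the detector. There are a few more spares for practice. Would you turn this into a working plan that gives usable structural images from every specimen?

Replace the fluorescent WGA before you commit any specimens. Acryloyl-X links molecules to the gel through amines. Having few lysines, WGA offers it little to hold, and much of the stain seems to escape during digestion and washing. A nearly saturated section can thus become a faint gel. The remedy is to hand the pattern to a protein that carries its own gel anchors.

The doses and times here are suggestions to optimize.

1. After mild permeabilization, give the sections biotinylated WGA at 5–20 µg/mL for one night or more. Wash out the excess thoroughly.
2. Give them acrylamide-modified streptavidin at 10–20 µg/mL overnight, then wash. This is the decisive step, and it cannot wait until after gelation. The acrylamide groups join the growing polymer, so the pattern persists without the lectin. Exclude free biotin, which would occupy the sites you need later.
3. Treat with Acryloyl-X to retain the tissue proteins, cast the gel and digest.
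4. Remove the protease by washing, and soak overnight in a biotin-coupled fluorophore at about 1 µM. Dye added now escapes damage from polymerization.
5. Wash, expand in water, and set exposures on the expanded sample.

Not every lab sees the same behavior, so use the spares to check. Take one through these steps, one through your draft, and one through these steps with WGA omitted. The last reveals endogenous biotin and stray binding. For the draft version, image one anatomical volume before and after expansion at identical settings. Dividing the later background-subtracted total by the earlier one estimates retention, which should not be assumed to match that of antibodies.

Finally, inspect the full depth. A dark core calls for thinner sections or longer incubations. If the whole gel is faint, try a shorter digestion to preserve biotin binding. Even good preparations will be somewhat less densely labeled than unexpanded tissue.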